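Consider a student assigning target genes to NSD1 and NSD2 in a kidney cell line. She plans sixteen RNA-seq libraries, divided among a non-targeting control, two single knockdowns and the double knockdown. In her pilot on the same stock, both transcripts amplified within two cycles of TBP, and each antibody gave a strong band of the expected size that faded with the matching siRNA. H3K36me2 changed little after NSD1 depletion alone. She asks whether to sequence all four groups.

She should sequence all four groups as planned, with four biological replicates apiece. Equal allocation becomes wasteful when a line lacks one of the targets. That is the concern in HepG2, where NSD1 RNA reaches only about 1% of TBP at most and a knockdown is likely to yield just noise and off-target changes, despite published phenotypes. Her pilot already shows that both enzymes are present in her own cells and fall from a measurable baseline. No further expression screening is needed.

The small change in H3K36me2 is therefore no reason to abandon NSD1. Another enzyme may maintain most of the mark, and local losses can escape a bulk blot. The double knockdown will help to test for overlapping functions.

She should hold total siRNA constant by topping up the single knockdowns with non-targeting duplex, and include every condition in each transfection batch. She can then compare each group with the control, include batch in the model, and test the interaction. As usual, the principal target genes should be confirmed with a second siRNA or by rescue.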